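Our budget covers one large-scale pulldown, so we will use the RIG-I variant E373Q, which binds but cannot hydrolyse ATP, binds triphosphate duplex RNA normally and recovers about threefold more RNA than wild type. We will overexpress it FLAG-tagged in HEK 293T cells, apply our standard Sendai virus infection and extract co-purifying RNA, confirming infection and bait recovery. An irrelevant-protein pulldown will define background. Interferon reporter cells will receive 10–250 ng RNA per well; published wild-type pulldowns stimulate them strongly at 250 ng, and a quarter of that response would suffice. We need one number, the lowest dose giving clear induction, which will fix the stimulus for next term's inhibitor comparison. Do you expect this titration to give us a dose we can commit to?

Your reporter will respond to the stimulatory RNA in each well, whereas your dose is measured as total RNA. What matters is therefore how much of each nanogram is viral ligand.

Confirming infection and bait recovery covers two obvious failures. Any constitutive signalling by E373Q will not carry over, because extraction removes the protein. Normal binding to triphosphate duplexes also shows that the variant can capture the right RNA, although it does not show what it will capture inside a cell.

That distinction matters because ATP hydrolysis helps RIG-I release unsuitable RNA. Without it, the variant is expected to linger on abundant host duplexes, including structured ribosomal RNA, which should stimulate poorly once purified. The threefold yield, with no improvement in binding to the proper ligand, fits that explanation. Your irrelevant-protein pulldown would not expose the problem, since this host RNA is bound by RIG-I itself and would look like specific enrichment.

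At first, your margin seems sufficient. If the variant recovers as much viral RNA as wild type and merely adds host RNA, 250 ng would equal about 83 ng of wild-type material. With a proportional response, that gives a third of the published signal, just above the quarter you need. But a third is not a lower limit. Host RNA is present in great excess and can occupy the variant before viral RNA accumulates, so it may replace viral ligand as well as dilute it. Overexpression could leave some bait free, but nothing you have measured establishes that. Halving viral recovery would bring you to a sixth, and stronger competition could leave even the top dose at background. Saturation of the published response might help you, but one strong result at 250 ng does not demonstrate it.

You could thus have good infection, good bait recovery and plenty of RNA, yet no clear induction anywhere from 10 to 250 ng. The extra yield offers little protection, since there is no reason to think it contains extra agonist.

I would not expect the E373Q titration to give you a dependable dose. Spend the one pulldown on wild-type RIG-I, run the same titration, and freeze single-use aliquots so that next term's comparison uses the preparation you actually calibrated.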